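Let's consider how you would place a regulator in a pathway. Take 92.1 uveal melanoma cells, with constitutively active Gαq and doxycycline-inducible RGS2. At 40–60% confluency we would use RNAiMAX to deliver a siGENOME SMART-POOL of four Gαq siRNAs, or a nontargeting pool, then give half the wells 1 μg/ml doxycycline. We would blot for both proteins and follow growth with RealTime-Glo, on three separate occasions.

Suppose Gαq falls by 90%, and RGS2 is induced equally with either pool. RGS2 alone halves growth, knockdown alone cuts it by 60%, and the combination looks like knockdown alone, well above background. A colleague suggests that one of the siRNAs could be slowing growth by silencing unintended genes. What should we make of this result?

Pooled siRNA was developed in readily transfected, dividing cell lines. It relies on efficient delivery, a target protein that turns over within days, and a phenotype larger than the effects of incidental silencing. The 90% depletion shows that 92.1 cells meet the first two conditions, and their dependence on mutant Gαq makes a large on-target effect expected.

Unintended silencing is nevertheless possible, and a nontargeting pool cannot control for another sequence's seed matches. To change the interpretation, it would have to cause much of the growth loss and also erase the response to RGS2. Independent effects would multiply, giving 0.5 × 0.4, or about 20% of control growth. The combination instead stays at 40%, with RGS2 equally induced. An off-target would therefore have to hit the same pathway by chance, which is much less likely than the measured loss of Gαq being responsible.

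Pathway placement also assumes room for further inhibition. The signal is well above background, so detection is not limiting. Arrested cells still produce light, but a continuing rise in the knockdown time course would exclude that floor too.

The result supports RGS2 restraining growth through Gαq signalling, since it adds nothing once Gαq is largely gone. This is plausible even for a GTPase-deficient mutant, because RGS2 can compete with effectors for active Gαq. The experiment does not itself establish direct binding. Individual siRNAs or an siRNA-resistant rescue would strengthen the case, but off-target silencing is an unlikely explanation for this pattern.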